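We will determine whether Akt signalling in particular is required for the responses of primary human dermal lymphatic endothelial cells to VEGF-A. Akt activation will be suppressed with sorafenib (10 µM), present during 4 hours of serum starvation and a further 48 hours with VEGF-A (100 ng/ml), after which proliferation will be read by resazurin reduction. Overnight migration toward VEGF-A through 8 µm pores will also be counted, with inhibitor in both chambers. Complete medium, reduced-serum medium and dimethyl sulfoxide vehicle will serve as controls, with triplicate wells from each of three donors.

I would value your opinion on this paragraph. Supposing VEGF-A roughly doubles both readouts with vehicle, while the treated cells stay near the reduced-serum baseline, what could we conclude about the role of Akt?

Sorafenib is a multikinase inhibitor whose targets include VEGFR-2, VEGFR-3 and RAF, and it lowers Akt activation only indirectly. Could it remove ERK signalling as well? At 10 µM, far above the concentration needed to inhibit VEGFR-2, it should shut down essentially everything downstream of that receptor, including ERK. Prolonged exposure in low serum may also kill cells.

Baseline proliferation and migration would therefore be expected whether or not Akt is required, so the result would say nothing specific about Akt. Use a selective Akt inhibitor such as MK-2206, supported by Akt knockdown, and confirm that phospho-Akt falls while VEGFR-2 phosphorylation, ERK activation and viability are preserved.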